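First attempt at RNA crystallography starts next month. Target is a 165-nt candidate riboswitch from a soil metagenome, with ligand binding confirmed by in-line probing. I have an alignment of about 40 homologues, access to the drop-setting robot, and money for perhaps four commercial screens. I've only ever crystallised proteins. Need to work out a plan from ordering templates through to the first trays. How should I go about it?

Put most of your effort into making six to eight different constructs. With RNA, varying the sequence usually achieves more than adding conditions, because peripheral helices and loops determine packing.

- Design from the alignment this week. Choose three or four compact, GC-rich homologues, trim unconserved ends and remove any expression platform, keeping the closing helix intact. Cap variable stems with GNRA tetraloops and vary their lengths by a pair or two. Leave conserved junctions and possible pseudoknots alone.

- Order gene fragments with a T7 promoter and a 3′ HDV ribozyme for uniform ends, adding a 5′ hammerhead if the RNA doesn't start with G. Check that the cleavage products will separate on a gel.

- Optimise magnesium in small transcriptions, then scale to 5 mL, aiming for 1 to 3 mg each. Purify by denaturing PAGE, elute and exchange thoroughly. UV shadow only an edge strip to avoid photodamage.

- Refold dilute in 10 mM HEPES, pH 7, and 50 mM KCl. Try 90 °C for two minutes, then ice, followed by 5 to 10 mM magnesium chloride and ligand at 37 °C for 15 minutes. Confirm binding by in-line probing or ITC, and homogeneity by size exclusion. If refolding gives mixtures, purify natively.

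- Concentrate to 5 to 10 mg/mL, roughly 0.1 to 0.2 mM, with 1 mM ligand if solubility allows, or more for a weak binder.

- Buy Natrix HT, Nucleix, Index and JCSG+. Screen the best constructs at 20 °C in 200 to 300 nL sitting drops, at 1:1 and 2:1 ratios. Allow about 40 µL per plate, and clean the robot first, since it may have handled RNases.

Magnesium readily gives salt crystals, and tryptophan fluorescence won't help here, so check hits by diffraction or by running washed crystals on a gel. If nothing appears within a month, change homologues or graft a U1A binding loop onto a variable stem and co-crystallise with the protein.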